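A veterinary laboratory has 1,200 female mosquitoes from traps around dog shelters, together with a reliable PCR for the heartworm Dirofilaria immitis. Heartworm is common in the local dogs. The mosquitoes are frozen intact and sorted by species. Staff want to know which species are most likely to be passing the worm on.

**1. Most people would first grind whole mosquitoes and compare positive rates. Why does that fall short?**

Any mosquito biting an infected dog can swallow microfilariae, whether or not they can develop in it. PCR detects these too, so a poor vector that often bites dogs may look important.

**2. What should the laboratory do?**

It should remove each head with its proboscis using a clean blade, extract that, and store the body separately. Infective larvae migrate to the head and mouthparts, whereas the meal goes to the abdomen. Tsetse surveys use the same reasoning: ingested trypanosome DNA reportedly fades from heads within 24 hours but takes up to eight days in abdomens. Tsetse heads still reveal T. vivax, T. congolense, Sodalis and even T. brucei.

**3. What limits the conclusion?**

The tsetse timings are preliminary and cannot be assumed for heartworm. Staff should test paired heads and bodies from a subset, recognising that body-only positives may be residue or developing larvae. Head positivity is a proxy, and confirming infective larvae requires dissection.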